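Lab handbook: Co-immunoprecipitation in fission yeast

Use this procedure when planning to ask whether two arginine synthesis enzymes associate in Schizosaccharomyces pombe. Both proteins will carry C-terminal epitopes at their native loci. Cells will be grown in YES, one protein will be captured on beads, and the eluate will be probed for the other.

Confirm that the double-tagged strain grows without arginine before preparing lysates.

1. Verify two independent isolates. Individually tolerated Arg2 and Arg5,6 tags together cause arginine auxotrophy in one budding yeast background, so fission yeast deserves checking.
2. Include untagged and both single-tagged controls for each genotype, since the failing pair in budding yeast shifts with genotype.
3. Wash, then spot 3 μL of tenfold dilutions from OD600 0.5 on minimal agar with and without 1 mM arginine. Rich medium can mask a requirement.
4. Proceed if both isolates match the controls. If either lags without arginine, postpone the pull-down.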